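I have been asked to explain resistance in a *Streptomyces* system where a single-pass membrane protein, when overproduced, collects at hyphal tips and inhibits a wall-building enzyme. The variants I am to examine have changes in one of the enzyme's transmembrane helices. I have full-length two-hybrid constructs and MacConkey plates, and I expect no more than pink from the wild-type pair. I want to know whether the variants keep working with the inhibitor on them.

Normally I would read equal pink as equal binding, but that fails for *Bacillus* YneA. FtsW helix substitutions weaken association with its transmembrane segment and remove visible recruitment of overexpressed YneA without visibly changing full-length colour. Perhaps other contacts maintain the signal, or perhaps the eye misses a drop in something so faint.

My pair could be another such case. I will image the inhibitor in parent and resistant hyphae, then retest binding with a stable tip-localizing fragment, if I can find one. If both recruitment and fragment binding fall, I will assign resistance to failed recruitment.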